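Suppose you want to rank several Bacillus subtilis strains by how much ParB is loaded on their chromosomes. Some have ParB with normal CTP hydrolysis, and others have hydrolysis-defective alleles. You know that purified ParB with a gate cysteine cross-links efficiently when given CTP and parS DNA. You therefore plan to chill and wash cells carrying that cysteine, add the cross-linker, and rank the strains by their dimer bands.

**1. Will the bands give the right ranking?**

No. Hydrolysis-proficient ParB gives a barely detectable dimer with every parS site present, although it forms bright foci and is enriched near parS. E78Q and E111Q give strong dimers that drop only mildly without the eight strong sites, yet they have fainter foci and less parS enrichment. The gel reverses the localization ranking.

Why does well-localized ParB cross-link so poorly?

CTP hydrolysis keeps closed clamps rare in chilled cells, and without it they accumulate. Much of the ParB in foci may have an open gate, or clamps may reopen during chilling and washing. Which explanation applies is unsettled, but neither makes the dimer a loading measure.

**2. How should you compare occupancy?**

Run ChIP-qPCR at parS, flanking DNA and a distant locus, keeping hydrolysis-proficient ParB as your reporter wherever the allele is not itself under test. Use anti-ParB serum on untagged protein, since an mScarlet fusion mildly lowers enrichment. Cross-check by imaging foci. These methods report local enrichment rather than all DNA-bound ParB. Hydrolysis mutants spread further, so inspect ChIP-seq peak widths before comparing totals. If widths differ, summing background-subtracted signal across each whole enriched region is worth trying as a relative measure.

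**3. What can cross-linking still tell you?**

It compares gate closure between alleles, though this may not match growing cells. Treat chilled, washed ParB(T22C)-HaloTag cells with 0.5 mM BMOE for 15 minutes on ice, quench, label and run SDS-PAGE. Divide dimer by total ParB signal. Run a separate E279C strain as a positive control, and fix the chemistry if it fails.

Before reading dimers as loading in any system, test your allele with and without strong parS sites. Clearly separated signals must also track ChIP across your conditions. If the control works and both are faint or similarly strong, drop the gel as a loading assay. For these strains, base your ranking on ChIP and imaging.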